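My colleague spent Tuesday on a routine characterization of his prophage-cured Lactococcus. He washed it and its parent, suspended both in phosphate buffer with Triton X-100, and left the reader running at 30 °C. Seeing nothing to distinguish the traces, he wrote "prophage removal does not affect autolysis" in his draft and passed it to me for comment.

The sentence claims more than the assay can show. Detergent disrupts membranes and can make different strains lyse alike. Removing it at 30 °C may merely leave both mostly intact. The key addition is plain buffer at 37 °C, which encourages lysis through warmth.

I recommend testing at least three cultures per strain at both temperatures, with and without 0.05% Triton, and comparing percentage turbidity loss within conditions against replicate spread. Masking is documented in only one strain family, so his conclusion may stand, but it needs this check first.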